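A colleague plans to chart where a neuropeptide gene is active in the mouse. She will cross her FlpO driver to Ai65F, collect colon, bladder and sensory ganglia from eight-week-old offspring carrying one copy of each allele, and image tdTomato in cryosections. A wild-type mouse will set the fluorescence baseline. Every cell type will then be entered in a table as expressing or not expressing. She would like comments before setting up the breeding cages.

The most important change is to breed mice that carry Ai65F and no driver. This reporter produces tdTomato without Flp in many blood vessels of the colon and bladder, as it does in the esophagus, stomach and trachea. That is a consistent imaging observation, though it has no numbers attached. Wild-type mice lack the tdTomato gene, so her baseline would let those vessels into the table as expressing.

The negative entries also need support. With heterozygous TRPA1-FlpO, Ai65F marks nearly all agonist-responsive neurons in intact vagal ganglia but misses most in dorsal root ganglia. Whether her driver has a similar gap is unknown, so I would ask for these steps in each tissue.

1. Image driver-positive and reporter-only mice, both with one Ai65F copy, at identical settings. Keep the wild type to show autofluorescence.
2. Credit the driver only with labeling absent from reporter-only tissue. Shared structures should separate clearly from cells that need Flp, although real expression in an already red vessel will remain hidden.
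3. Probe red and unlabeled cells for the neuropeptide transcript, in intact tissue if possible. Most red cells should contain it, and few cells containing it should be unlabeled.
4. If many are unlabeled, cross the driver to a second reporter to learn whether the gap is peculiar to Ai65F.

Should cells really be missed, a homozygous driver is worth trying, without any assurance that it will help. She would have to repeat the transcript check before calling dark cells negative.

I would approve the plan with these additions. Vessels that are red only with Flp deserve follow-up, while vessels red in both groups should stay out of the table unless an independent assay finds the transcript in them.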